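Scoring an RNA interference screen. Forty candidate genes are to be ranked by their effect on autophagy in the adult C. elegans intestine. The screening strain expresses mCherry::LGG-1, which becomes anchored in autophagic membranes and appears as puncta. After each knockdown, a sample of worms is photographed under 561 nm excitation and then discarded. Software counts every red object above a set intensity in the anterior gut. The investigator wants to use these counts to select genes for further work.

Fix each sample briefly in plain 95°C water before counting puncta. Intestinal granules emit their own red light, and an intensity threshold can score them as autophagic structures. A knockdown that alters granules could therefore pass for a hit. Heating removes nearly all granule fluorescence excited at 561 or 488 nm, while reporters anchored in autophagic membranes generally survive in place.

Wash the worms in S medium without levamisole, draw off most of the liquid, and pipette on roughly 1 ml of preheated water. Cool at once after the chosen interval. Set that interval beforehand by finding the briefest effective treatment between a few seconds and one minute.

Support for the procedure is limited to small sets of images, so validate it before screening. With acquisition and display settings held constant, confirm that untagged worms lose their spots and that tagged puncta in granule-free areas resemble those of living siblings.

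Do not score diffuse LGG-1 after heating. Soluble reporters are unreliable in these specimens, as are peripheral membrane, mitochondrial and nuclear interior reporters. The lumen also loses its flattened shape.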